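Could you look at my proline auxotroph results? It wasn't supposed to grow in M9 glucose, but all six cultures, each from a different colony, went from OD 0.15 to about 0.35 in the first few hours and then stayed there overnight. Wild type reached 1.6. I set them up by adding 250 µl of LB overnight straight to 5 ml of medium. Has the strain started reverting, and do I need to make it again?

No, this doesn't look like reversion, and you don't need to remake the strain. Adding 250 µl of overnight culture to 5 ml makes the medium about 5% spent LB, which brings in some proline, much of it in peptides. That, along with the cells' own reserves, can readily support the single doubling or so that you saw. They then ran out and stopped, just as an auxotroph should.

Revertants would have kept growing towards the wild-type density, and would usually appear late and at different times in different cultures. Six colonies all stopping at 0.35 points to the same limited supply of nutrient in each.

For a cleaner result, pellet 1 ml of overnight culture, wash twice in M9 salts, and inoculate at OD 0.01 to 0.02. Set up M9 glucose with and without L-proline at about 100 µg/ml, with wild type alongside. The mutant should barely move without proline and grow well with it, which also confirms that proline is the only thing it's missing. A slight initial rise is normal even after washing.

If an unsupplemented culture ever does become dense, streak it on M9 glucose agar to check for revertants or contaminants, and go back to your frozen stock. On these results, you can carry on using the strain.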